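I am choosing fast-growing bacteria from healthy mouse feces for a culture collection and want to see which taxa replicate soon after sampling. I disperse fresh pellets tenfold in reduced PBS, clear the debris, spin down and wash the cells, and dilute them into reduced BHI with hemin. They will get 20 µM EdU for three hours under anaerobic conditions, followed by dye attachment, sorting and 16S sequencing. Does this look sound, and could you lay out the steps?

Yes, go ahead as planned. This assay can fail when bacteria are incubated solely in diluted fecal supernatant, which gives almost no labeling. Your washed cells go into reduced BHI, which supports strong labeling and suits your interest in growth in culture. Your medium needs no adjustment.

1. Working anaerobically, disperse the pellets 1:10 in PBS containing 1 mg/mL L-cysteine.
2. Clear debris with one minute at 700 × g, then collect the bacteria from the upper liquid with three minutes at 6,000 × g.
3. Wash and resuspend them in reduced PBS. Set aside a portion to represent the starting community.
4. Dilute the suspension 1:10 into your autoclaved, reduced BHI with hemin.
5. Add EdU to 20 µM, leaving a matched tube without it, and hold both at 37°C for the full three hours. Save some of the incubated community unsorted.
6. Fix in 40% ethanol, after which the samples can leave the chamber. React both tubes with 5 µM far-red fluorescent azide, wash, and stain with SYBR Green.
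7. Find the proportion of SYBR-stained cells that are far-red positive, and deduct the proportion in the tube without EdU.
8. Use that value to schedule the sort, since it differs between groups of mice. Divide the number of cells you need by the product of labeled fraction, event rate and recovery.
9. Sequence the positive cells, both saved community samples and the sheath fluid. Use the incubated community as the baseline for enrichment, because incubation and processing themselves alter composition.

The resulting list will show replication potential in BHI and lean toward abundant, quick-growing taxa, which fits your purpose. Fixation kills the sorted cells, so isolate your strains from unfixed material. Some bacteria grow without taking up the label, possibly because they grow slowly or salvage thymidine poorly. Before dropping an interesting candidate for being absent, check whether a growing culture of it labels.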